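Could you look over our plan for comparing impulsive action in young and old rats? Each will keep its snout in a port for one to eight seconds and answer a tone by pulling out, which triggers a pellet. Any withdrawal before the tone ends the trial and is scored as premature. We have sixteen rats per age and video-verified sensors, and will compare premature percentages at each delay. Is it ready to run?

With any waiting task, I ask what lies between the first slip and the recorded response, because each intervening requirement lets real events escape. Cultured human heart cells, for example, can turn on enlargement genes without visibly growing, so imaging misses active compounds. When rats must leave one port and enter another, the journey is that requirement. If leaving merely pauses the timer, they cancel several times more early departures than they finish, and those incomplete responses must be scored too, or a group difference may be lost.

Your task has no such journey. Pulling out is itself the response, so a rat that withdraws and immediately thinks better of it has already been counted. Go ahead as planned, and compare the premature percentages by age and delay.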